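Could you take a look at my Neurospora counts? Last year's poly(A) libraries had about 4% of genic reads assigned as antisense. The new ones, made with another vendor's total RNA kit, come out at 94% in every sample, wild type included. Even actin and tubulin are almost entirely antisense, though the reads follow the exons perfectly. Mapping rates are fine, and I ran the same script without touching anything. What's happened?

Your new kit almost certainly has the opposite strand orientation, so the unchanged script is counting sense reads as antisense. Real antisense transcription would not follow the spliced exons of actin and tubulin perfectly. The libraries should be fine and only need recounting.

1. Confirm the orientation by running RSeQC's infer_experiment.py on one old and one new BAM. They should give opposite patterns. The kit manual should also say whether read 1 is sense or antisense.

2. Switch the setting for the new libraries. If the old ones were reverse stranded, as dUTP libraries are, change featureCounts from -s 2 to -s 1, HTSeq from reverse to yes, or paired-end Salmon from ISR to ISF. If your script was set to forward, do the opposite.

3. If both kits claim the same orientation, check whether the R1 and R2 files were swapped during delivery or renaming.

4. Regenerate any stranded coverage tracks. Realignment is only needed if your aligner used a strand option, such as HISAT2's --rna-strandness, and downstream tools rely on those tags.

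You should end up near 6% antisense. A small rise from 4% is unsurprising, since total RNA includes nonpolyadenylated transcripts and kits differ in strand specificity. For that reason, compare mutants with wild type prepared using the same kit.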